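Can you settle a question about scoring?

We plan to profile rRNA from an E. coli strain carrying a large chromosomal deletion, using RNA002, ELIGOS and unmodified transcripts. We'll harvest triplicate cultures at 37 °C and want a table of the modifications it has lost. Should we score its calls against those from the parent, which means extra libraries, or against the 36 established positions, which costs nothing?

The free option assumes that everything present would be reported. When a method consistently skips certain targets, comparison with a complete catalogue charges those omissions to the sample. Nor can you safely correct by category, since two targets of the same kind may behave differently.

Here the catalogue would probably hand you about five losses even if the deletion did nothing. The three m5C sites, 16S m4Cm1402 and 23S m6A1618 normally go uncalled in wild type. You might then chase deleted genes that have no bearing on methylation. Yet striking out m6A altogether would cost you A2030, which normally is called. That difference is unexplained, and it may not hold everywhere, as other groups' findings are mixed.

Pay for the parent, process it identically, and let it show which individual sites are informative in your hands. Begin at an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less, tuning on its known sites. Enter anything that the parent lacks, or that is poorly covered, as undetermined. Enter well-covered sites called only in the parent as candidate losses or reductions, and compare their error rates directly. If A2030 is among them, suspect reduced RlmJ methylation, see whether the deletion touches rlmJ or its promoter, and confirm by SELECT.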